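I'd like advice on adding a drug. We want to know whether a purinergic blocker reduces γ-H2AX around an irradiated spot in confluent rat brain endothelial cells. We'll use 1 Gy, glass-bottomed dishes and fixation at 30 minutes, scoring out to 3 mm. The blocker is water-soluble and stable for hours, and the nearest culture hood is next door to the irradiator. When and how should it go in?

Any addition after exposure is also a stirring step, whether from carrying, pipetting or swirling. That matters whenever cells keep a signal alive by topping it up for their neighbours, since dispersing the local supply can act as an inhibitor in its own right.

In these monolayers, merely moving the dish can cut bystander damage millimetres from the spot. This isn't extensively documented, but the probable explanation is that ATP and other messengers are lost from the quiet fluid next to the cells. Dosing next door after irradiation could shrink the response in your vehicle controls too, leaving little to block and making an effective drug seem useless.

Put the blocker or vehicle in beforehand, allow its usual preincubation, and leave it there. From irradiation onwards, keep every dish warm and stationary, with no washout, and fix in position at 30 minutes. Include shams for both drug and vehicle, subtract each from its irradiated counterpart in every distance bin, and compare those excesses.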